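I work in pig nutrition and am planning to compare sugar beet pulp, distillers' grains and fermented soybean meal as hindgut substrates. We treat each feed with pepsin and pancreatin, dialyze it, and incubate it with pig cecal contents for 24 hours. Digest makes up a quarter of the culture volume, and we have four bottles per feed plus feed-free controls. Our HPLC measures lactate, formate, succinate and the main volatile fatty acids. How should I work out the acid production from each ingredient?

A dialyzed digest can still contain organic acids that were in the feed or were released during digestion. They enter the bottle before the cecal microbes have done anything, and a feed-free control cannot correct for them. Comparing final concentrations overstates net production by the whole starting gap, which can turn a loss into an apparent gain. The essential measurement is therefore each bottle's own starting concentration.

1. Prepare your controls by taking water through the same enzyme treatment and dialysis.
2. Save some uninoculated digest from every preparation, along with medium and inoculum.
3. Sample each bottle immediately after adding the inoculum. Centrifuge without delay and freeze the supernatant. Never substitute one feed's baseline for another's.
4. Sample again at about 5, 10 and 16 hours, and at 24 hours, because formate and succinate may accumulate and then disappear.
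5. Compare each feed with the control at time zero, one acid at a time.
6. Assay the saved materials. The expected baseline is 0.25 times the digest concentration, plus what the medium and inoculum contribute. A digest containing 12 mM lactate, for instance, would add 3 mM. Check that the total matches your measured baseline.
7. Calculate ΔC = C(t) − C(0) for each bottle. The effect of the ingredient is ΔC(feed) − ΔC(control).
8. Report that effect with the starting concentrations and the uncertainty across your four bottles. Call it a net change, since it reflects production minus consumption.

Good agreement among bottles is no safeguard, because all four receive the same digest. If an initial sample is lost, use the estimate from step 6 and say so.

The evidence for acids persisting through dialysis is limited and concerns concentrated food digests, so it offers no correction factor for feeds. Steps 5 and 6 will show how much it matters for yours. If the starting gaps are negligible relative to the effects you care about, comparing endpoints will serve.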